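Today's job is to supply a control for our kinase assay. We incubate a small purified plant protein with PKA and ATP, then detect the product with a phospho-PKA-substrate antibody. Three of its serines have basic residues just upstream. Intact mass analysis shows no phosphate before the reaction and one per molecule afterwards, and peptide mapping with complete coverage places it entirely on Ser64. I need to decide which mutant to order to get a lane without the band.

The question I need to settle is whether anything else on this protein could hold the antibody once Ser64 is gone. Antibodies against basic motifs accept partial matches, so a band tends to survive a single mutation when several such sites carry phosphate. Here the mapping covers the whole protein and finds only Ser64, and the intact mass agrees. The other two serines have suitable neighbours but no phosphate to detect.

I'll order S64A alone and expect the band to disappear. There is no reason to pay for double or triple mutants.

For the check, I'll incubate equal amounts of wild type and mutant with and without PKA, keeping the time and enzyme concentration used for the mapped sample. I'll divide the antibody signal by a total protein stain and make sure the mutant purifies as a soluble, folded protein. If wild type gains the band and S64A stays level with the no-kinase lanes, the control is ready to use.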